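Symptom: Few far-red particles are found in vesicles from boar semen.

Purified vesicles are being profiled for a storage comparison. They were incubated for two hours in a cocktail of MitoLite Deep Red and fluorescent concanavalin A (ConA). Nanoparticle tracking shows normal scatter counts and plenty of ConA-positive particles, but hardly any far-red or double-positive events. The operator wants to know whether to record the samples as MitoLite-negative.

Possible cause: ConA present from the start can almost eliminate MitoLite detection. Different binding targets do not prevent this, and the cocktail result alone cannot establish a negative.

Check: Stain fresh aliquots with each dye individually, keeping volume, concentration and exposure time equal to the dual stain. If far-red particles appear without ConA, suspect interference. If they do not, check the dye and instrument with a known positive sample.

Remedy: Restain fresh material in two stages. Incubate 10 µL of vesicles (about 1 × 10¹⁰/mL) with 1 µL of titrated MitoLite at room temperature, away from light, for a provisional hour. Introduce 1 µL of ConA without washing. Read at around two hours total, after dilution to 1 mL in PBS.

Verification: Normalize each channel's concentration to scatter and divide by the corresponding single-stain value. Check ConA too, because its signal can also shift. Recovery may be incomplete, and the remedy is not established across vesicle sources. For losses larger than replicate differences, prolong the first stage or cut the ConA concentration.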